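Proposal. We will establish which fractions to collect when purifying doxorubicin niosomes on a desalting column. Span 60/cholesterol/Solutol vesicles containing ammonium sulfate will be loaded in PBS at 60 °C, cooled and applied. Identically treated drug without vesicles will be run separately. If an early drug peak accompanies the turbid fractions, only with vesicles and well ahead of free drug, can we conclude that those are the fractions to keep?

Review. Drug aggregates might be suspected of producing an early peak, but the vesicle-free run covers that possibility.

The hot incubation also caught my eye, because forcing uptake can exhaust whatever sustains it. These niosomes take up less doxorubicin at 60 °C than at room temperature, apparently through loss of their gradient, and PBS gives about half the measured entrapment of pH 9 Tris. Your early peak may well be smaller than it could be.

That would mislead you if you were using its area to judge the carrier. You are asking only for its position. Vesicles are excluded from the resin's pores whether lightly or heavily loaded, so they emerge at the same volume. The result you describe would support your conclusion. Run the experiment as proposed and pool the early fractions.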